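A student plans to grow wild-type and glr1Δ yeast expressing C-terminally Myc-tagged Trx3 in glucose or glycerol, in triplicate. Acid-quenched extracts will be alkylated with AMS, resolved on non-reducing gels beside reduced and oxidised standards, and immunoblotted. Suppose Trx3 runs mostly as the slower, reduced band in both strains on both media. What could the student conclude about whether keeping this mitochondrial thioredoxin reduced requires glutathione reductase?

The first thing I would consider is whether the Myc tag could make Trx3 look more reduced than the native protein. To mislead you, it would have to keep Trx3 reduced in glr1Δ cells while untagged Trx3 became largely oxidised, for example by stopping it from donating electrons to its substrates while still allowing its reduction. That is a lot to ask of a small epitope outside the active site. A C-terminal tag also leaves the N-terminal import sequence free, and impaired contact with thioredoxin reductase would give more oxidised protein, the opposite of your result. I would regard the tag as an unlikely explanation.

The other question is whether the slower band reflects the state inside the cell. AMS adds about 0.5 kDa per free thiol, so reduced protein should run more slowly, and your standards establish where each form lies. Acid quenching suppresses thiol exchange and inactivates the reductases. Handling errors, such as air oxidation or incomplete alkylation, would generally move signal towards faster bands, so they would hardly create a mostly reduced pool.

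The student could therefore conclude that glutathione reductase is not required to keep most Trx3 reduced during either fermentative or respiratory growth under these conditions. That makes sense because mitochondria have their own NADPH-dependent thioredoxin reductase, Trr2, and the glycerol result shows that reduction keeps pace even when the cells depend on respiration. It would not show that Glr1 makes no contribution, since a backup role would be hidden while Trr2 is present, and it would not address acute oxidant stress. If the student wants to explore that overlap, the next comparison is trr2Δ against trr2Δ glr1Δ in the same assay.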